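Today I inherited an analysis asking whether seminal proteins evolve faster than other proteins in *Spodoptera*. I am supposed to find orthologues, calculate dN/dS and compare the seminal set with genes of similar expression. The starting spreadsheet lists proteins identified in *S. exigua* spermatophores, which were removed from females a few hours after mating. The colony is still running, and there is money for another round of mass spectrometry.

A quick calculation would report a rate for male proteins from a list that may include female ones and miss male ones already degraded. Better alignments cannot repair that. Nor can I simply delete everything found in virgin females, since I would lose shared proteins.

I need a better starting sample. I had assumed that breaking up a mating would leave only a fragment, but an *S. exigua* male completes his spermatophore outside the female. I will pair virgins during their night, time five minutes from coupling, coax them apart and house each male in a clean pot. When he finishes, I will take the spermatophore and freeze it immediately. A few practice pairs should tell me how long to wait and whether the product looks fully formed.

I still cannot count on intact proteins, because cleavage goes on without her, presumably through his own proteases. That means inhibitors during extraction and a search allowing semi-tryptic peptides.

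Equivalence across the proteome is untested, so I will check the new list against natural spermatophores and both sexes' virgin tracts before calculating any rates.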